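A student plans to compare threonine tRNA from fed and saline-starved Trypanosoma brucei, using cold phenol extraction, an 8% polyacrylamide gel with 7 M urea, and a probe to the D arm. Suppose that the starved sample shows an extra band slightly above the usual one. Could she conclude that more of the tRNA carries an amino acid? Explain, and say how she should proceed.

Her inference treats a small retardation as evidence that something has been added. Yet mobility reflects shape as well as size, and a molecule that stays partly folded in the gel might be slowed by losing a piece.

Here she risks calling a tRNA charged when it lacks the very end to which the amino acid attaches. In starved T. brucei, threonine tRNA without its CCA tail runs above the intact form on this gel, though three nucleotides shorter. Altered folding is a suggested, unproven explanation.

She must identify the band by its 3′ end. Mild alkaline treatment should abolish a shift due to charging but leave a trimmed band in place. Subsequent treatment with CCA-adding enzyme should move trimmed tRNA down to the mature position. She should accept trimming if tailless sequencing reads and a refeeding time course also agree.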